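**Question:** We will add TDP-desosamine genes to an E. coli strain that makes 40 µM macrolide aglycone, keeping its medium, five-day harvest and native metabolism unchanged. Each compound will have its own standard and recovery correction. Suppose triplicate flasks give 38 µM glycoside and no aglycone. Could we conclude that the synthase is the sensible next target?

**Best answer:** The usual objection is that an amino sugar changes ionization, but separate standards deal with that.

Your imported pathway does share a precursor with the host, and rival consumers can starve a newcomer. In some such strains, adding sugar genes cuts total output severely, with conversion inexplicably remaining complete, and removing the host's competing pathways raises titre over tenfold.

That recovery requires output to have been lost, though. Your strain makes 40 µM without the sugar genes and would make 38 µM with them, a ratio of 0.95. Sugar supply would be keeping up with nearly everything the synthase delivers.

So yes, go ahead with the synthase. Try tuning an editing thioesterase, and compare glycoside titre with the parent's in biological triplicate.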